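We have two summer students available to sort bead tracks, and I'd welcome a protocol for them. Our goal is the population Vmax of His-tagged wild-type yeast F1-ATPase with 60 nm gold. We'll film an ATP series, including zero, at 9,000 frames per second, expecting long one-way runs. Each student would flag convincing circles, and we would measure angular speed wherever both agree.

Have them track every bead and let power spectra decide which ones rotate. For this motor and probe, hand-selected circles timed by angle give a Vmax around one-fifth lower, while still fitting Michaelis-Menten kinetics well. Both students would reject the many true rotors that resemble blobs, and angle tracking misses turns on those anyway.

1. Clear out pairs and tracks that leap between beads.
2. Obtain forward power F and reverse power R from the two-sided spectrum of x + iy.
3. Score sum(F − R)/sum(F + R) up to 4,500 Hz, starting from 10 Hz or, if lower, 5% of typical speed.
4. Where pauses occur, retain the longest interval exceeding one-third of that bead's peak speed.
5. Read speed from the center of a Gaussian fitted to F − R.
6. Start with minimum scores of 0.15 overall and 0.2 while spinning, and a Gaussian covering at least 80% of the F − R area.
7. Gauge false positives from zero-ATP and backward detections, adjusting the score limits accordingly.

Then fit Vmax to the accepted beads' mean speeds.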